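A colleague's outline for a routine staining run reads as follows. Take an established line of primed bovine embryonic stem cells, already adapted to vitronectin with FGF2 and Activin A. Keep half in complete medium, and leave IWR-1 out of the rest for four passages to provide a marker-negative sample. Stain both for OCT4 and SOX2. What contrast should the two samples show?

Pilot the withdrawal before relying on it, because both samples may stain positive. Removing IWR-1 abolishes these markers on mouse feeders, but in your system they can persist for four to five passages. Outcomes vary among labs, so grow your line that long with and without 2.5 µM IWR-1, each with and without the WNT activator CHIR99021 at 3 µM. Expect the activator to eliminate both markers unless IWR-1 is present. If omission alone reduces growth or either marker, keep treating IWR-1 as necessary. Take your negative sample from the activator-only culture once staining confirms the loss.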